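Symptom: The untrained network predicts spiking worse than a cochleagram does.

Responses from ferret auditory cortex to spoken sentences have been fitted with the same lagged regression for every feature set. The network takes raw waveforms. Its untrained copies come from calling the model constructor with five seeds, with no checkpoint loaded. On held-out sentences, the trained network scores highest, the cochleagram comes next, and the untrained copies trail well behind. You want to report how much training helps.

A low control score is a concern when the control was made by shuffling trained weights. Shuffling can lose stimulus information, probably by saturating units, and that loss is then counted as a gain from learning. These copies came straight from the constructor and never held trained weights or normalization statistics, so they are already the appropriate control.

Go ahead with the usual subtraction. For each layer, take the trained score minus the mean untrained score, and give the spread across seeds. Show the spectrogram baseline beside it, choosing between the cochleagram and a log-mel spectrogram on validation data.

Trailing the cochleagram is no fault here. Early untrained layers are expected to roughly match a regression on their own input, which in this case is the waveform. A cochleagram supplies frequency analysis and compression that random layers need not reproduce. State the input type in your report, because part of the benefit probably comes from learning something like a spectrogram. A network given spectrograms would be expected to gain much less.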